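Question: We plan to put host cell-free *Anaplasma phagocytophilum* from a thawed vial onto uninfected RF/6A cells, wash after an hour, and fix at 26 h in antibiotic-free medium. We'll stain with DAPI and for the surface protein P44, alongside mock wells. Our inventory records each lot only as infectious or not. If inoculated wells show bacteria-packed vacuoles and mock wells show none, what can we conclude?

Best answer: You are judging a process by one late look, and whatever forms early can be cleared before such a look. That misleads when the conclusion depends on how much remains.

It matters in titration. In RF/6A cells, these vacuoles start releasing bacteria at about 18 h, so primary vacuoles disappear and small secondary ones arise. Counts at 26 h run about fourfold low unless chloramphenicol is added at 16 h.

Your wells will undergo that turnover too, but your inventory asks only for yes or no. A packed primary vacuole shows that a bacterium entered and multiplied, and any secondary vacuole descends from one that did. Losing other vacuoles cannot undo that evidence. Fix at 26 h as planned, and if you see that result, record the lot as infectious.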